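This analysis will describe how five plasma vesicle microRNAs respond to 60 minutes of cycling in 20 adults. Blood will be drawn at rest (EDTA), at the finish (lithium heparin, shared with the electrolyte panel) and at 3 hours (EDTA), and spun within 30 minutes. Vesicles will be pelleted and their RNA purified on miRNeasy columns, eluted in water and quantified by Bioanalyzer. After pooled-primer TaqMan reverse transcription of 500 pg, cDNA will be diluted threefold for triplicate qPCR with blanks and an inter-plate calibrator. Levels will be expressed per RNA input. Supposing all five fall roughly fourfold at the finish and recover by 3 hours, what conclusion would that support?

Five different microRNAs falling by the same amount and recovering together make me look for something acting on all five assays. Fourfold is only about two cycles. Could low input and the lack of a reference gene produce that? Bioanalyzer quantification is imprecise at these amounts, and reverse transcription varies, but those errors should mostly add scatter. To get a consistent dip across 20 people, I need something peculiar to the finish samples.

The tube is such a thing, because only the finish blood goes into heparin. Heparin inhibits both reverse transcriptase and polymerase, and as a highly charged polyanion it can accompany RNA through extraction and silica columns. Pelleting will discard much of it, but it also binds vesicles and associated proteins. The threefold dilution comes after reverse transcription, so it cannot restore cDNA that was never made. A two-cycle delay is well within what carryover can cause, and returning to EDTA at 3 hours would look exactly like recovery.

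Would the controls warn me? The blanks would stay blank, the calibrator contains none of the affected sample, and equal RNA input says nothing about inhibition. I can also imagine exercise adding other RNA to the pellet and diluting these five within the 500 pg. That would need roughly four times as much total RNA, which I could check from the yields, but heparin is the more direct explanation.

I would read the pattern as probable heparin inhibition, and it would not support an exercise-induced fall. A real change, even a rise, could be hidden underneath. I would collect EDTA blood at all three times and draw a separate tube for electrolytes. For existing samples, I would compare RNA aliquots with and without heparinase I, adding a synthetic RNA before reverse transcription. Paired EDTA and heparin tubes from one resting draw would show whether the tube alone reproduces the dip.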